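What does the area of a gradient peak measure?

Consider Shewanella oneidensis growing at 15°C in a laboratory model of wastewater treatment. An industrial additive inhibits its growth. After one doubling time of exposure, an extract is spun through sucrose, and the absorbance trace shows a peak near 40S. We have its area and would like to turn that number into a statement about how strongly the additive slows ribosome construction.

Begin with the signal. Absorbance counts all RNA at a position, so the area is proportional to P + D, where P is precursor and D is any damage product sedimenting with it. Reading area as precursor assumes D = 0. That is unsafe even for drugs unrelated to ribosomes, since E. coli given vancomycin for about a doubling at 15°C can acquire a ~40S particle. The evidence is narrow and lysis is only a proposed cause, so Shewanella needs its own controls.

One number cannot fix two unknowns, but their origins supply further constraints.

First, if label enters precursors at rate s and they mature with rate constant k, labeled precursor follows dP/dt = s − kP. Lowering k starts accumulation immediately, whereas D grows only as injury develops. Therefore, measure MICs and doubling time at 15°C, supply [14C]-uridine with the additive, and record counts and A260 near 1%, 15% and 100% of a doubling. Sample vehicle, cell-wall inhibitor and translation inhibitor cultures alongside. Falling turbidity, released RNA or a peak in the cell-wall control warns that D may matter, so use earlier times.

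Second, P is unfinished. Assign its subunit from absolute 16S and 23S amounts, and compare immature/total 5′ ends with corresponding vehicle fractions by primer extension. Both P and D may lack late proteins, so mass spectrometry against 15N-labeled ribosomes must also seek assembly factors.

Third, washout should restore k, while a 1000-fold excess of unlabeled uridine drives s toward zero. Then P(t) = P(0)exp(−kt), and the lost counts must reappear in mature particles. Allow several hours, and chase vehicle cells too, because s does not vanish instantly.

Finally, a shortage of ribosomal proteins also lowers k. Direct inhibition therefore requires intact bulk translation, cell-free translation and ribosomal protein synthesis above the MIC.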